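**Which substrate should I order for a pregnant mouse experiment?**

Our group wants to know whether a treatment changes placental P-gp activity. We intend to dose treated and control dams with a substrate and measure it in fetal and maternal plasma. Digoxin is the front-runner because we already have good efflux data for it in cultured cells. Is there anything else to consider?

Drug reaches mouse fetal plasma by crossing two syncytial layers, with P-gp sandwiched between them. Gap junctions connect those layers and probably let thin, poorly permeable molecules like digoxin dodge the transporter, which your cultures would not reveal.

Order paclitaxel, whose bulk and lipophilicity should make it far more responsive. Infuse until levels are steady, measure each group's plasma binding by equilibrium dialysis, and compare unbound fetal concentration divided by unbound maternal concentration. The mechanism remains tentative, so verify your assay's range with knockout animals.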